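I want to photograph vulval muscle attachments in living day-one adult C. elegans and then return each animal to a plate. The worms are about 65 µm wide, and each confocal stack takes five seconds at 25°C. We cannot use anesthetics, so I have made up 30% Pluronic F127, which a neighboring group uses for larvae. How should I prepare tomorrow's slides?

Flatten the adults as well as embedding them. Expect about 120 µm of movement per stack in gel alone, and about 24 µm with 40 µm spacers, because holding adults takes substantial friction against glass.

Mix 30 µm polystyrene beads into the cold F127, press the coverslip onto a single bead layer, and let it set. At slightly under half their diameter, your worms should move only 1–2 µm at mid-body and tolerate ten minutes well. Release them with buffer. Results vary between labs, so confirm stillness with a short time-lapse.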